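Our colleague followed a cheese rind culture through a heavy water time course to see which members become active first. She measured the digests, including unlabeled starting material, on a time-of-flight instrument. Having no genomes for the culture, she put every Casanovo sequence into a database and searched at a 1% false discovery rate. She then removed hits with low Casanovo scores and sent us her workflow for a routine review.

The score filter must come before the search. Among the predictions are incorrect variants with the same masses as genuine peptides, and these can win the genuine peptides' spectra while passing decoy control. Removing them afterward leaves those spectra unidentified and their deuterium uncredited. She should rebuild the database from predictions above 0.99 and search again, which can recover more correct labeled peptides than it sacrifices. Because the best threshold may differ on her instrument, she should run complete searches at neighboring cutoffs and compare replicated labeled peptides matching plausible references.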